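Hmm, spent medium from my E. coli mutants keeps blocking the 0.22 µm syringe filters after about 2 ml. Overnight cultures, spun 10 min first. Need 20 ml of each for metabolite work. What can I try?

My best bet is leftover cells, possibly held in suspension by capsule or other exopolysaccharide. Strains that keep colanic acid anchored to the cell can resist pelleting even when their colonies look only slightly mucoid. Spin harder, at 15,000 × g for 30 minutes at 4°C in suitably rated tubes, then pipette the clear top zone into a fresh tube and spin again. Stay well clear of the pellet and any cloudy layer, starting with about 30 ml so you can afford to leave some. Filter through a 25 or 33 mm PES unit, ideally one with a built-in glass fiber prefilter.

To identify the cause, try the harder spin on 1 to 2 ml in a microcentrifuge. A new pellet and clearer liquid mean cells were carrying over. Clear but viscous liquid suggests shed polysaccharide, especially if the colonies are mucoid. In that case, use a 50 ml vacuum unit for its larger area. You can try a 0.45 µm filter ahead of the 0.22 µm one, but test a little first, since free colanic acid can block that too. Diluting two- to fourfold also helps if your assay is sensitive enough.

Stringy liquid that thins after DNase treatment of a test aliquot points to lysis. Harvest earlier if so, since lysis also releases intracellular metabolites into your samples.

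If filters still block, split each sample across several rather than forcing it through. Keep everything cold, discard the first 1 ml of filtrate, and process the parent and a medium blank identically, because filters can leach compounds.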